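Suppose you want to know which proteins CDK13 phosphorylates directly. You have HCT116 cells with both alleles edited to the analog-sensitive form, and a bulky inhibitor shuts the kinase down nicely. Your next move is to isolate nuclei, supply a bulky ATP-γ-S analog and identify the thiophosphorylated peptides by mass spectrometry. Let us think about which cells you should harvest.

Your inhibitor result shows that the kinase can be blocked. At its natural abundance, it may still label too weakly to reveal even known substrates. So express additional, tagged analog-sensitive CDK13 in that same line. Confirm the increase by immunoblot, then immunoprecipitate the tag and look for cyclin K, which the kinase needs for activity. You might recover severalfold more sites, although the evidence is narrow, so compare both lines and negative controls on a thiophosphate ester blot first. Skip the addition if the knock-in already labels strongly and specifically and recovers known substrates.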